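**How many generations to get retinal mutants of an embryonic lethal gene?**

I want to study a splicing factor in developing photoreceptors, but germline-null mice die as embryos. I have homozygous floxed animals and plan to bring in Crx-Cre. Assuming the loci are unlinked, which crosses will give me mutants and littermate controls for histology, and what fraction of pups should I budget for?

**Best answer**

The usual approach is to import whichever Crx-Cre is handy and breed for two generations, but that name covers two lines, and you could end up with defects you cannot assign to photoreceptors. The 12-kb line also recombines in retinal pigment epithelium and seems to act in the brain, which matters for a widely needed gene.

In mice with no HSP90α, using it to delete HSP90β causes retinal whorls and poor growth. The same deletion with the 219-kb BAC-Crx-Cre preserves growth and early layering, though most outer segments never appear. This is known for the HSP90 pair and may not carry over to your factor, but the BAC line is the right default.

Verify the construct, then cross BAC carriers to flox/flox mice. Cross their Cre-positive flox/+ offspring back to flox/flox. Expect a quarter of the pups to be mutants and a quarter to be Cre-negative flox/flox controls.

Collect early enough to distinguish failed development from degeneration. Since whole-retina blots can miss photoreceptor protein loss, reserve eyes from your first litters for section staining.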